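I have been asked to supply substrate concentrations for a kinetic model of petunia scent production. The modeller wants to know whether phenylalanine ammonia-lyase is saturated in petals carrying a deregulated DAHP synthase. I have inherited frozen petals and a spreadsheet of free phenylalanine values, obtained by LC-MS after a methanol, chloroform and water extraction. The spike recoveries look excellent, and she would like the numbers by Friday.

I can't send these yet. Such petals may accumulate arogenate, which turns into phenylalanine during unbuffered extraction, so the enzyme could falsely appear saturated. Spike recoveries only track losses and would miss a severalfold gain. I will re-extract, separating the phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10 and resuspending the dried upper phase in 80% methanol with 1 mM NaOH. Arogenate also gives phenylalanine ions in the spectrometer, so I need HILIC separation and must integrate only at the standard's retention time. A parallel water aliquot will show how much petals are affected.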